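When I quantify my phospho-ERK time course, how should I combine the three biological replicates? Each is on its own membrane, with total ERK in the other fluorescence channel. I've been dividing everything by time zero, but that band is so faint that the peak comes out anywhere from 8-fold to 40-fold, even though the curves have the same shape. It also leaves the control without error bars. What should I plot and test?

Stop dividing by time zero and scale each replicate to its whole time course instead. Your matching shapes suggest that the experiment is fine, and that the spread comes from dividing by a number barely above background.

1. Subtract local background consistently, check that no peaks are saturated, and divide phospho-ERK by total ERK in each lane.
2. Divide each ratio by the mean of all the ratios on that membrane, using the same time points throughout. This removes membrane differences and gives time zero its own error bar. Scaling to the peak would just move the missing error bar there.
3. Plot the three replicates as points with their mean and SD against actual time, labeled as relative pERK/total ERK.
4. Test the log-transformed ratios from step 1 by repeated-measures ANOVA, matched by membrane, followed by Dunnett's comparisons with time zero. The matching accounts for membrane differences, and n is three.

If time zero is indistinguishable from background, its log will be unstable too. In that case, report the baseline as near the detection limit, omit fold changes, and restrict the tests to measurable time points.

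If you need a reliable fold change, rerun the baseline and peak samples together alongside a twofold dilution series of the peak lysate. That shows whether both fall within the linear range.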